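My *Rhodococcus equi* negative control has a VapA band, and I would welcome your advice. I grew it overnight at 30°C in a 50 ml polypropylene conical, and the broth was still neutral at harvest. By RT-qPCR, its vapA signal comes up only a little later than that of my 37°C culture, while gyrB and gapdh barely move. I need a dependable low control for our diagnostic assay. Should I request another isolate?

Your polypropylene conical is the first suspect. Growth in certain plastics can lift vapA mRNA by well over tenfold and yield VapA protein, even in neutral broth at 30°C. Another isolate might do the same, so try yours in glass first.

1. Raise fresh starters overnight in glass, using pH 7 brain heart infusion at 30°C and 200 rpm.
2. Dilute to OD600 0.1, with 3 ml per loosely capped 16 mm glass tube. Prepare three independent cultures each for 30°C and 37°C.
3. Sample at equal growth phase, recheck pH, and preserve the RNA immediately.
4. Repeat the blot and qPCR, calibrating to the 30°C glass cultures.

If the tube was responsible, the band should disappear, leaving a little transcript and a temperature gap of roughly two orders of magnitude. The evidence is limited, so confirm the cause by growing cultures in several of your conicals beside comparable glass at 30°C, matching fill and shaking. Lots vary, so reuse that product only from recorded lots that agree with glass.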